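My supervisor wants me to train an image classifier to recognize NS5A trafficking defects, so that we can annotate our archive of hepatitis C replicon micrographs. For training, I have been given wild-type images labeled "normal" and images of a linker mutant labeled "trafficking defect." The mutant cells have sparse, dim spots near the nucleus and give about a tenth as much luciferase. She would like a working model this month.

These labels might just teach the model to recognize low replication. Plasmid images cannot validate them, because their patterns may differ from those during replication.

I first need both replicons imaged beside two unrelated mutants matching this one in NS5A level and in luciferase at imaging divided by its four-hour value. I will compare spot distances to the nuclear outline per cell. If those controls resemble wild type in position, they join the normal class. If they also cluster, the defect label is unproven. Other labs' results vary, so I will check independent electroporations before training.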